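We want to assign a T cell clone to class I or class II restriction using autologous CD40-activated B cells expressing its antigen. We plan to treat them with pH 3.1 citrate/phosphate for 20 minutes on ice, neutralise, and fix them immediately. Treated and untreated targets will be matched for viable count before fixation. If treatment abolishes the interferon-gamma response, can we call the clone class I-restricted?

Best answer: Most people would worry about acid killing the targets, but matching viable counts deals with that.

The weak point is identifying something by its sensitivity to a treatment. That works only if the alternative resists those exact conditions, and resistance to a brief exposure doesn't establish it. You are counting on class II staying intact, so you could mislabel a class II-restricted clone.

On B-lymphoblastoid cells, your treatment can eliminate recognition of both classes, for reasons not established. Those cells survive and present anew, which allows class II replenishment to be timed directly, avoiding the days of delay after antigen induction. I suspect your B cells would be stripped too, although that needs testing. Run a known class II-restricted clone against the same treated and untreated targets to find out, and assign restriction with class I and class II blocking antibodies on untreated cells.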